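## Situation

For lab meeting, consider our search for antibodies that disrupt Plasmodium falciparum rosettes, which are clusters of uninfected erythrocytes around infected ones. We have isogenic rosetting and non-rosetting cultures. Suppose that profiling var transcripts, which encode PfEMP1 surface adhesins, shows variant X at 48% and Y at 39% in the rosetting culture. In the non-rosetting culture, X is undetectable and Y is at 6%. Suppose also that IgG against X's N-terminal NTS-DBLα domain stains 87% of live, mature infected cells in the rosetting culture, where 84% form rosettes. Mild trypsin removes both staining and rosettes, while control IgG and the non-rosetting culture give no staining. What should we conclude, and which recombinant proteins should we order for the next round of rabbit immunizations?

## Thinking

My first instinct is that X is the rosetting adhesin and the only protein worth ordering. It is absent from the non-rosetting culture, and its antibody stains about as many cells as form rosettes. Even at minimum overlap, 71% of infected cells must do both. But I am assuming that a cell stained for X displays only X, and nobody has measured that.

The usual rule in this parasite is one var gene per cell. If transcripts tracked cell numbers, about half the cells would carry X and two fifths Y. Yet 87% stain, leaving just 13% for a transcript that makes up 39% of the total and is enriched more than sixfold in the rosetting culture.

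Could the antibody recognize both variants on separate cells? That would fit neatly, since 48 and 39 sum to 87. However, the non-rosetting culture has 6% Y and no staining, where I would expect a small positive population. That counts against cross-reaction, though such a minority might be missed. Could Y be transcribed without reaching the surface, or be overrepresented by the assay or sampling stage? Certainly, and then X alone would be right, but nothing here shows it.

Now suppose the same cells display both, perhaps because two loci have become active together and selection for rosetting has kept them so. That would explain similar transcript shares, joint enrichment and nearly universal X staining. Y could then do the binding while X merely marks the cells. Trypsin cannot separate these possibilities because it could strip both, and staining does not show that an antibody blocks anything. Coexpression breaks the usual rule, but it fits these numbers too well to dismiss.

I conclude that X is probably on most rosetting cells and remains the better candidate, while its responsibility for rosetting is unproven. I would order the NTS-DBLα domains of both X and Y and immunize separate rabbits. The resulting IgGs should be used for two-color staining of live cells and tested for rosette disruption, singly and together.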